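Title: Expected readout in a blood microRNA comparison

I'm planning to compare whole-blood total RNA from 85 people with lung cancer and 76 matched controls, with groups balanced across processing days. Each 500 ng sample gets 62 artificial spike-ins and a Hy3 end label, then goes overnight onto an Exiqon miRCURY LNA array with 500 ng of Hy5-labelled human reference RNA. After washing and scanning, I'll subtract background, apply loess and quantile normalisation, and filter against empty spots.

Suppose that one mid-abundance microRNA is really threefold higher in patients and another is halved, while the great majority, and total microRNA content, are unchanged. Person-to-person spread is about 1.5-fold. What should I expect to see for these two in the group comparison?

Each measurement is a ratio of Hy3 sample to Hy5 reference, and those differ in dye, tissue origin and RNA composition. Labelling and hybridisation efficiencies also vary with sequence. However, the comparison is between patients and controls for the same microRNA, with the same dye, probe and reference, so these factors divide out. To erase or create the stated effects, a bias would have to differ about twofold between groups. With equal RNA input, unchanged total microRNA content and balanced processing days, that is unlikely, and the spike-ins provide a check.

Normalisation need not cancel so neatly. Blood and reference RNA have different profiles, so loess can remove some real sample-to-reference differences along with dye bias. Because patients and controls have nearly identical overall profiles, though, they receive nearly the same correction. Quantile normalisation would mislead if there were a global shift, or could flatten changes among the very brightest probes, but two microRNAs moving within the middle of a stable distribution should be largely preserved.

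Residual background and cross-hybridisation add to the signal and therefore do not divide out. If they contributed an illustrative 20% of the control signal, a threefold rise would read as 2.6-fold and a halving as 0.6-fold. Hiding either would require unrelated signal to dominate the spot, which is unlikely for mid-abundance targets on LNA probes.

Both microRNAs should therefore stand out in the correct directions, with log2 differences near +1.6 and −1.0, probably somewhat compressed. Treating the 1.5-fold spread as a standard deviation gives 0.58 log2 units and a standard error of about 0.09 for the group difference. The effects are then roughly 17 and 11 standard errors before technical noise and compression, so both should comfortably survive multiple-testing correction, although individual patients and controls will overlap, especially for the halved microRNA.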